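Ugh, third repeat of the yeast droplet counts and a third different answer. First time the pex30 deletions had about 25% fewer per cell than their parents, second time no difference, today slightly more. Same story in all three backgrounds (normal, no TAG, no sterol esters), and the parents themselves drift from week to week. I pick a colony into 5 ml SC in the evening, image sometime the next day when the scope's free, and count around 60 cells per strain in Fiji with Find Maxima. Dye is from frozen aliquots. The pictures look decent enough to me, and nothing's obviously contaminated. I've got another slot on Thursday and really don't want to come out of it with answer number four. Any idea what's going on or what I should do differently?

My best bet is growth phase. Droplet numbers change considerably as yeast leave log phase, and a colony grown for a variable time lands somewhere different on each occasion. That would explain the drifting parents and could easily swamp a 25% difference.

For Thursday, I'd do this:

1. Start three colonies per strain on Tuesday. On Wednesday evening, dilute them to reach OD600 0.5 at your slot, after at least six doublings. With a two-hour doubling time, that means about 0.002 for 16 hours. Set up threefold higher and lower dilutions as insurance.
2. Use one batch of SC, in flasks no more than a fifth full, and record the harvest OD. If time is tight, do just the normal background properly.
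3. Stagger the staining so each sample waits equally long, and take whole-cell z-stacks with identical settings, since single planes miss droplets.
4. Count 100 to 200 cells per culture, blinded, with one Find Maxima prominence. Compare each deletion with its same-day parent, treating cultures as the replicates.

Beforehand, rerun your old images at one fixed prominence and hand-count 20 cells per strain. If the disagreement disappears, the analysis was the culprit. If matched cultures still disagree on Thursday, the effect may be small, so repeat on two more days and estimate it from all three.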